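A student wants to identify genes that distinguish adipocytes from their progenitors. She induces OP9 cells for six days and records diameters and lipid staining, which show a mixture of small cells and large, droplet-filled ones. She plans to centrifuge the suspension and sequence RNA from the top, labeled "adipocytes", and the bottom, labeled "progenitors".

**1. Will this comparison reveal adipocyte genes?**

Probably not. Her "progenitor" pellet should contain all stages, around 7–40 µm, including many cells larger than 35 µm. The top may be nearly empty.

**2. What must precede RNA extraction?**

She should keep both fractions and compare their nucleated, lipid-rich cells with an unspun aliquot. Other cultures, including C3H10T1/2, can yield floating adipocytes, and the variation remains unexplained.

**3. How should she obtain her populations?**

She should gently size-sort pelleted cells, confirming maturity by diameter and droplet morphology. Any floating layer can be harvested and washed.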